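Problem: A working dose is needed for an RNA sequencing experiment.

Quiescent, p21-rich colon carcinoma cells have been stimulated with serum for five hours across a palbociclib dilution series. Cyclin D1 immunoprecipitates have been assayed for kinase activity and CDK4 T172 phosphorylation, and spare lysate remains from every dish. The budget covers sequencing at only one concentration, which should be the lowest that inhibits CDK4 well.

Choose the concentration from whole-lysate blots. Divide phospho-pRb T826 by total pRb, normalize to vehicle, and take the lowest dose at which suppression levels off. Confirm by DNA labeling that the harvest falls in G1.

Do not increase the dose until the cyclin D1 signals drop. Both can persist at a fully effective concentration, so you could end up sequencing overdosed cells. Washing removes the reversible drug. In addition, although most cyclin D1-CDK4 carries p21 before treatment, palbociclib apparently leaves the phosphorylated, active kinase p21-free, and a cyclin antibody still collects it.

For supporting evidence, divide the spare lysate among cyclin D1, cyclin D3 and p21 precipitations. Express phosphorylated CDK4 and activity per recovered CDK4, and record recovery. Expect both measures to decline only with the p21 antibody. That decline cannot set the dose alone, because CDK2 or CDK7 inhibition also produces it.

The evidence is qualitative and comes from one cell line. Check your assay with roscovitine throughout stimulation, which should reduce cyclin-bound T172 phosphorylation.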